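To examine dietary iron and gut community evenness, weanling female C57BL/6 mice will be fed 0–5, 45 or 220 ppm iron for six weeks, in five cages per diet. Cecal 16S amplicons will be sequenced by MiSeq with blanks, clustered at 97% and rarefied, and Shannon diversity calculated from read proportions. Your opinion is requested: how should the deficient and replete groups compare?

Your readout responds to how 16S reads are divided among OTUs, rising with both their number and their evenness. One concern is that iron deprivation could lower total bacterial load, so that a taxon gains share without growing. That would matter for a claim about absolute abundance, but Shannon diversity is defined on proportions. If every taxon fell tenfold, the index would correctly stay the same, and if some fell further than others, the change in evenness would be real.

Load could still mislead you if it dropped far enough for reagent contaminants to contribute many reads, inflating apparent diversity. Cecal contents are so dense in bacteria that this would take a fall of several orders of magnitude, which is implausible from iron restriction, and your blanks would reveal it. Rarefaction deals with unequal read depth. If iron had no effect, you would therefore expect overlapping values across diets, with ordinary cage-to-cage variation.

The biology gives good reason to expect a difference. Six weeks at 0–5 ppm is a severe restriction for growing weanlings, and their increased absorption will leave even less iron for the cecum. Many anaerobes depend on iron-sulfur enzymes for fermentation, including many butyrate producers, whereas lactobacilli need very little iron and some other organisms scavenge it efficiently. This should concentrate the community into fewer dominant groups and push some sensitive taxa below detection.

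I would expect lower Shannon diversity in the deficient mice than in the 45 ppm replete mice, and probably lower than at 220 ppm too. The two iron-sufficient groups should be closer together, since extra iron need not add diversity once it stops being limiting. The design is suitable as it stands, with the cage as the unit of comparison. Because your interest is evenness specifically, report Pielou's index and observed richness from the same table to show which component moved.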